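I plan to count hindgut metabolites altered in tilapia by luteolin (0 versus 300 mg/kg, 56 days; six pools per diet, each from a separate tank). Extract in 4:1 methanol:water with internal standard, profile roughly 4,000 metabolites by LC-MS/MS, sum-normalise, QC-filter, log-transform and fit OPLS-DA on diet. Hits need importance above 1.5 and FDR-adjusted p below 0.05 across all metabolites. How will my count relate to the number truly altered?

OPLS-DA finds the combination of metabolites that best tracks the diet labels, and its importance scores rank each metabolite's contribution. The scores are relative, with a mean square of one, so some will exceed 1.5 whether or not luteolin does anything. With 4,000 variables and twelve samples, the model could also separate shuffled labels convincingly.

That would inflate my count if importance alone defined a hit. Here every hit must also pass its own test, FDR-adjusted across all metabolites, and those p-values do not depend on the model. Each pool comes from a separate tank, so the six replicates per diet are independent. If diet had no effect, I would most likely get a handsome score plot and no hits. The importance cutoff can only shorten the FDR list, so overfitting has no way to add to it.

What sets the count is statistical power. If about 100 of 4,000 metabolites pass, the Benjamini–Hochberg cutoff is a raw p of about 0.00125. With six pools per diet, that requires an observed difference of roughly 2.5 between-tank standard deviations on the log scale. Large, consistent changes will pass, while most shifts of one or two standard deviations will not. The importance cutoff may remove further real changes, and anything poorly extracted or dropped at QC never gets counted.

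My count will therefore most likely underestimate the number truly altered, perhaps severalfold if most effects are modest. The listed hits should be mostly real, with an expected false share of roughly 5% or less, which is unlikely to offset the misses. I will report it as the number of metabolites detectably altered in relative abundance at these thresholds, a conservative tally of luteolin's stronger effects.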